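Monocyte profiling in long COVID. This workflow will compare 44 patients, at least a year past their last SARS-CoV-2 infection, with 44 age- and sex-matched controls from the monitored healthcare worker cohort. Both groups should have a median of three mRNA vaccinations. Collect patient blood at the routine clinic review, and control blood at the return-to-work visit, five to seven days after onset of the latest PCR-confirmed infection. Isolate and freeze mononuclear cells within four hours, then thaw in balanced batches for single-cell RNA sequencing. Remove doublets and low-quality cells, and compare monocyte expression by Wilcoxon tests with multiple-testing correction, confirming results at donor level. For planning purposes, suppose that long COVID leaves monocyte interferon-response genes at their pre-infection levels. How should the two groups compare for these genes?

Let's put both blood draws on a timeline. Our patients are at least a year past infection and, by assumption, their monocyte interferon-response genes are at baseline. Our controls are five to seven days from the onset of a confirmed infection. They may be fit for work, but immunologically they are still in the acute or early resolving phase.

Would enough of that response remain to matter? Interferon-stimulated genes are strongly induced in blood monocytes during the first week of SARS-CoV-2 infection, including mild infections in vaccinated people. Some controls will be past their peak, but transcripts such as IFI27, IFI44L, ISG15, MX1 and SIGLEC1 should commonly remain raised. As a rough estimate, we could see severalfold elevations, with more for IFI27. With 44 donors per group, even a twofold average shift should be readily detectable.

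Does anything downstream remove it? Matching age, sex and vaccination leaves the timing untouched, while prompt freezing and balanced batches preserve the difference faithfully. Donor-level testing will confirm it, because it really is present across the control donors. We can't adjust for time since infection either, because the groups don't overlap on that variable.

We should therefore expect interferon-response genes to be significantly lower in patients than in controls, even though long COVID has left them unchanged. It would look like suppressed interferon signalling in long COVID, but would come from the controls' recent infection. To get a valid comparison, we should draw blood from fully recovered controls at least a year after their last infection, matching that interval to the patients and excluding recent illness or vaccination in both groups. With that schedule, we would expect no systematic difference in these genes.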